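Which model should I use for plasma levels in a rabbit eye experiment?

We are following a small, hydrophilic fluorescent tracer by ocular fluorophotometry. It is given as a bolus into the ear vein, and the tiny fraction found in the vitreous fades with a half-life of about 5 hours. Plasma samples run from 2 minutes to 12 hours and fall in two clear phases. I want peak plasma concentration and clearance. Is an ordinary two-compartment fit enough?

Yes, it is enough. Extra care is needed when a dose is placed in the vitreous, because drug may then cross a slow intermediate stage before reaching blood. Plasma can peak one to three vitreal half-lives later. Reports on that delay are mixed, so anyone using that route should check with both early and late samples.

Your dose went into an ear vein. It was all in the circulation from the start, and the trace returning from the eye will barely affect plasma.

Fit the usual expression:

Cp(t) = a·exp(−αt) + b·exp(−βt)

Use proportional weighting so that the low, late concentrations influence the result. The extrapolated peak occurs at time zero and equals a + b. Central volume is dose/(a + b), total area under the curve is a/α + b/β, and clearance is dose divided by that area.

Inspect the residuals for trends, and make sure little of the area lies beyond your last sample. The 5-hour figure describes tracer in the eye and does not enter these calculations.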